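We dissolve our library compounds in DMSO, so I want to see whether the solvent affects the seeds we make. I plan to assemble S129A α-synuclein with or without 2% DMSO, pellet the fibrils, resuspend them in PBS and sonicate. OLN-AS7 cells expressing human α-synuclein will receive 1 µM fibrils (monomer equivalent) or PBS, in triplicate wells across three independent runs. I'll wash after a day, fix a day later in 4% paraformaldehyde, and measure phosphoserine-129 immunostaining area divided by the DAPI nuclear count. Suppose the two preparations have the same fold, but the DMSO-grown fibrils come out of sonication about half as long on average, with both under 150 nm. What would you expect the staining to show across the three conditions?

Consider what a cell encounters when the seeds arrive. Both preparations supply the same protein mass, but halving the length gives about twice as many particles and growing ends. Both are small enough for endocytosis, with the shorter ones entering at least as readily. Over the first day, a small fraction escapes the endosomes and recruits the cell's own α-synuclein. Washing removes free seeds, while those inside keep growing and the recruited protein becomes phosphorylated. Pelleting and resuspension leave very little DMSO to act on the cells.

The S129A substitution could alter seeding, but residue 129 lies in the flexible tail outside the fibril core, and both preparations carry it. To distort the comparison, it would have to affect one much more than the other, which is unlikely given the same fold. It also means that the antibody reports cellular protein without counting the added seeds.

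The other concern is that 1 µM might saturate the response, so that extra ends achieve nothing. That would require most susceptible cells to be seeded and their inclusions to have approached full size by fixation. Endosomal escape is inefficient, 48 hours is fairly early, and the cells keep making substrate. Because you measure area, additional inclusions within an already seeded cell also count. Some compression is plausible, but I would not expect it to erase the difference.

I would expect little staining with PBS, clear phosphoserine-129 inclusions with ordinary fibrils, and the greatest area per nucleus with DMSO-grown fibrils. A rough estimate is 1.5 to 2 times the ordinary fibril signal above background. That increase would follow from having more seeds per unit mass, so it would not by itself show that DMSO creates a more potent strain. Preparations sonicated to matching lengths should seed about equally.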